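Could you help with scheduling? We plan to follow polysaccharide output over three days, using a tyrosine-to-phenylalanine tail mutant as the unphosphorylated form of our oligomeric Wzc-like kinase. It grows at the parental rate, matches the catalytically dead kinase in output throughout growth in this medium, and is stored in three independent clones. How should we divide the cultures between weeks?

Slow growth could confound a time course, but your strains keep pace.

I did pause at substituting residues that may have a second job, since both jobs can fail together. Stripping the aromatic residues from TDP43 to stop droplet formation, for instance, separately damages its splicing activity.

In these kinases, phenylalanine can imitate phosphorylation, probably by breaking a contact between subunits, and so reverse the apparent effect. That would make the tail mutant disagree with a dead kinase whose tail is intact. Yours agrees under the relevant conditions, so it qualifies as an unphosphorylated mimic.

Go ahead with it. Run one clone beside a fresh parent culture in each of three weeks, sample both at the same times, and compare output within each week.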